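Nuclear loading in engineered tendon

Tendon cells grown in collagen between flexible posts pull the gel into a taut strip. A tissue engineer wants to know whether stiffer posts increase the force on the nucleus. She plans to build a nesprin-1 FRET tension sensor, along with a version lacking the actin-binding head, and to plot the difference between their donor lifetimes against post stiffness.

The zero of this plot comes from a different protein. Headless constructs usually have the shorter lifetime, because an unstretched module transfers more energy. In embryonic mouse limb bud, however, NEMP1 and nesprin-2G sensors read shorter than their truncated partners, and relaxation shortens them further. Subtraction there assigns negative tension to a working sensor. For a new construct in engineered tendon, assume the usual order and verify it within the experiment.

Cast sensor, headless and donor-only strips together, the last to define zero FRET. Treat sensor and headless strips with vehicle or a contractility inhibitor, and image them with identical settings. Check that both proteins occupy the envelope and that the headless lifetime is constant across stiffnesses. Judge by means, since the two distributions can be equally broad.

A reversed order with only the sensor responding permits comparisons within the sensor, whereas no response, or equal shifts, permits no inference about tension. The expected result is a shorter, unmoving headless lifetime that the relaxed sensor approaches at least partway. On seeing it, the engineer should accept the baseline and draw her plot as planned.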